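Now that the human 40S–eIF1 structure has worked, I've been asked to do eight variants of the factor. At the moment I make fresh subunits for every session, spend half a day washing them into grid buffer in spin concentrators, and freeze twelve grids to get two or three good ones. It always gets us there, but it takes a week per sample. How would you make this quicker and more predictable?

I'd make one large batch of 40S and freeze it for the whole series, since purified subunits generally store well. Skip the washes, which take time and may cost you grids, as free subunits can clump when all their sucrose is removed. Dilute the fractions once, about sixfold, to reach 12% sucrose and your usual salt. Concentrate to about 2 µM, then snap-freeze 5 to 10 µL aliquots and keep them at −80 °C.

These sucrose levels suit 60S and may need adjusting for 40S, so check one thawed aliquot with wild-type eIF1 against your existing map. If it suffers, try less sucrose or remove it with a spin desalting column, which takes minutes.

Purify the variants in parallel into grid buffer. On the day, thaw the subunits, clear them for five minutes in a cold microfuge and assemble as before, adjusting the final sucrose to about 1.2%. A five- to tenfold excess of eIF1 is a reasonable start, though weak binders may need several micromolar.

Use the wild-type trial to settle the grid conditions too. If your rejects mostly have bad ice, bracket blot time and standardise glow discharge, humidity and filter paper. If particle numbers vary, bracket concentration, starting near 100 nM on thin carbon and holding sucrose constant. Then freeze three or four grids per variant, four variants a day, and screen them together.

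Collect an hour or two on each and classify around the eIF1 site before committing to full datasets. Include a wild-type grid in each freezing session, so that an empty site can be attributed to the variant.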